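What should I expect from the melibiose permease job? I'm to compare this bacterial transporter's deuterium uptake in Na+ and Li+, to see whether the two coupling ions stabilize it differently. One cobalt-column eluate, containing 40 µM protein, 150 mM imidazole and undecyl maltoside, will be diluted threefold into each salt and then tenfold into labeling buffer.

I'd guess the differences will be small, and they'll be measured against a background left over from purification. Holding a background constant doesn't hold its influence constant. Two forms of a protein may respond unequally, creating a difference or concealing one.

Here that means imidazole, at 50 mM before labeling and 5 mM during it. It increases serotonin transporter exchange in K+ but negligibly in Na+. That is one protein, and unexplained, so I can't predict whether or which way my comparison would shift. I could name the wrong ion as the better stabilizer.

Equal carryover is no assurance of cancellation, so I'll test both states. I'll exchange the protein into each salt at constant detergent and lipid, confirm sugar binding, and label with and without imidazole restored to those concentrations at matched pH. I'll credit the ions only with differences that hold up in its absence.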